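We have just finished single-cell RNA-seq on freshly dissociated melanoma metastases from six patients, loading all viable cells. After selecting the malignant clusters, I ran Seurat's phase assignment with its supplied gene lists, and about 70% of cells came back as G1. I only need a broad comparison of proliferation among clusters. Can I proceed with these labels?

Rejecting these labels because G1 dominates would throw away a reasonable result. False G1 majorities are a concern in material such as S-phase mouse stem cells, which differ from the human tumors behind Seurat's markers. Your cells are human melanoma, the source of those lists, and many should be outside S and G2/M.

Go ahead with the default calls. For each cluster and patient, divide the S plus G2/M cells by the total, then compare those fractions. Report the remainder as G0/G1, since the scoring cannot separate resting cells from G1.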